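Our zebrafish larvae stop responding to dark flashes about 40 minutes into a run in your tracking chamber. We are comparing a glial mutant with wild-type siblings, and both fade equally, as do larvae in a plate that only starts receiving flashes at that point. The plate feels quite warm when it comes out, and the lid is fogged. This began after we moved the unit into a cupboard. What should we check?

The chamber is most likely overheating, because the cupboard traps heat from the illuminator and electronics. Previously unflashed larvae also fail, which argues against habituation, and the warm plate fits.

- Measure the water temperature. Put a fine probe in a central and an edge well of a dummy plate and log a full run. It should stay near 28°C, and I suspect yours climbs into the thirties.
- Repeat with the unit back on the bench, using fresh larvae. Stable temperature and sustained responses would confirm the cupboard as the cause.
- Check that vents are clear, fans turn and any water circulation tubing was not kinked in the move. If the unit must stay inside, add an exhaust fan and an air inlet, and move power supplies and the computer out.
- Watch the raw video after 40 minutes. If larvae still turn but the software misses them, fog is spoiling the tracking. Run without the lid for short experiments, or use an optical seal.

If ventilation is not enough, circulate temperature-controlled water around the plate, and let the system stabilize before loading. Confirm that wild types still respond to a first flash at 60 minutes before resuming. Repeat the genotype comparisons made since the move with fresh larvae, since heat stress could have hidden a real difference.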